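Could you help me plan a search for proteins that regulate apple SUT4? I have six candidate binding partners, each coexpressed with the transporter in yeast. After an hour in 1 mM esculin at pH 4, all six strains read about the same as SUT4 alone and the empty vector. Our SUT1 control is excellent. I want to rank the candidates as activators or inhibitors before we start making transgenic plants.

Most people would first compare each pairing with SUT4 alone, but your baseline shows no uptake to inhibit. At 1 mM, a functional low-affinity transporter can vanish into background, however good SUT1 looks.

Retest SUT4 alone against empty vector at 8 mM esculin and pH 5. Require 20 mM sucrose to suppress uptake clearly more than glucose or sorbitol does, and only then rank partners. These potato SUT4 conditions have a mixed record elsewhere, so verify them with a 1, 2, 4 and 8 mM series. If nothing emerges, try radiolabelled sucrose.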